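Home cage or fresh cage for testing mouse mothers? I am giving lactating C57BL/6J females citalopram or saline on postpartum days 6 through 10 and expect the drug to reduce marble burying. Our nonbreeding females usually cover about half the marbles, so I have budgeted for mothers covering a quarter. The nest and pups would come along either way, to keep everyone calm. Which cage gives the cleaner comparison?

Neither will work with the pups inside. Expect about one marble out of 20 in either cage, far below your estimate. Both groups would score near zero whether or not citalopram works.

Equalize litters at six. On day 10, house the pups somewhere warm in another room, beyond ultrasonic earshot, and give the dam 30 minutes alone on 5 cm of sawdust. Add 20 marbles for 20 minutes, then count those at least two-thirds buried. Keep that timing identical throughout.

The supporting evidence is limited, so first try untreated dams with and without pups. That gap bounds your expected difference, and 16 × (SD / expected difference)² gives the group size for 80% power.

A reasonable regimen is 5 mg/kg/day intraperitoneally for five days, finishing 30 minutes before testing. It can bring separated dams back near the floor while leaving nulliparous females unaffected, so do not screen doses in your nonbreeders. Verify that saline dams bury plenty, compare rotarod and activity scores among dams, and report burying during pup separation.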